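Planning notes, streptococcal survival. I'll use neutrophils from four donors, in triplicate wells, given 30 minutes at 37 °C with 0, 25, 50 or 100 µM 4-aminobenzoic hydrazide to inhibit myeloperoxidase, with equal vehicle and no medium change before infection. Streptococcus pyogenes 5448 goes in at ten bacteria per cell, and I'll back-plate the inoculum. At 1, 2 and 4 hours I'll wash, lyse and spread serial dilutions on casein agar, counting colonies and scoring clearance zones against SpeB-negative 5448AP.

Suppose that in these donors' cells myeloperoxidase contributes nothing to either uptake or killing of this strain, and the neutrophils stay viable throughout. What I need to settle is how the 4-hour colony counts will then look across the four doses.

Let's follow one streptococcus into the well. The inhibitor is still there, so our bacterium meets up to 100 µM, about 15 µg/ml, before uptake and potentially for all four hours. Could that harm it directly? The compound resembles both para-aminobenzoate and isoniazid, but S. pyogenes lacks the catalase-peroxidase that activates isoniazid. Folate antagonism would have to slow growth appreciably within a few divisions, which is unlikely at this modest dose. Bacteria-only wells at each dose would confirm that.

Next our bacterium sticks to a neutrophil or is swallowed. With myeloperoxidase blocked it meets less hypochlorous acid, but we have supposed that this makes no difference to its fate. Proteases and antimicrobial peptides still act, and the host cell stays viable, so no dose preferentially spills its bacteria into the wash.

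Finally we wash, lyse and dilute. Free bacteria are lost equally across doses, and too little inhibitor reaches the agar to affect colony formation.

We should therefore expect essentially the same 4-hour counts at 0, 25, 50 and 100 µM within each donor. Donors may differ in their overall level, and counts may change over time, but there should be no dose trend.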